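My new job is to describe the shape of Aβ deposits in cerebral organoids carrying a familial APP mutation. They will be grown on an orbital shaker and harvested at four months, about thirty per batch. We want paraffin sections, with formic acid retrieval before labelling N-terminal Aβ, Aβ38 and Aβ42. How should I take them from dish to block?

These will be recently assembled structures facing a treatment commonly used on very old ones. A young aggregate may not fix firmly enough to keep its form under that stress. If so, my deposits would look wispy or short of Aβ38, and I'd wrongly call them immature.

I don't know that organoids behave this way. My grounds are APP knock-in mice, where paraformaldehyde followed by formic acid can give diffuse plaques and smeared or missing Aβ38, while Bouin's gives solid plaques. Even there, weak fixation is only a hypothesis.

So I'll pilot one batch, assigning half to 4% paraformaldehyde and half to Bouin's for a day. Both halves get the same embedding, four minutes in 98% formic acid and matched imaging. I'll compare edges and Aβ38, since Aβ42 alone could conceal a difference. If Bouin's gives more solid deposits, I'll adopt it for the shape study.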